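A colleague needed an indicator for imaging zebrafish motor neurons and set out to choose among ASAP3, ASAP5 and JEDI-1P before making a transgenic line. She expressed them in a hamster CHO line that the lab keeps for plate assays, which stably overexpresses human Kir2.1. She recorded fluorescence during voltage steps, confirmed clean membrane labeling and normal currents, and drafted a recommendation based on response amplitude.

Repeat the recordings in CHO cells without added Kir2.1 before committing to a fish line. The channel can reduce these indicators' signals and push their midpoints toward positive voltages, probably by contacting the voltage-sensing domain. The penalty is unequal: ASAP3 may lose about half, while ASAP5 and JEDI-1P may lose nearer a quarter. It also changes with channel level and even single sensor mutations, so no common correction factor will repair the ranking.

Her quality checks cannot reveal this, since localization and currents stay normal. Better series-resistance compensation will not remove it either, because a nonconducting channel suppresses just as strongly.

For each indicator in both hosts, step from −120 to +80 mV, normalize to the fluorescence at −120 mV and take the difference between the endpoints as ΔF. The fraction lost is 1 − ΔF(Kir2.1)/ΔF(parental). Its size in her line is unknown until she measures it. She should base the recommendation on the parental curves and kinetics. If later plate assays need hyperpolarized cells, she can try Kir2.2, verifying both resting potential and low interference.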